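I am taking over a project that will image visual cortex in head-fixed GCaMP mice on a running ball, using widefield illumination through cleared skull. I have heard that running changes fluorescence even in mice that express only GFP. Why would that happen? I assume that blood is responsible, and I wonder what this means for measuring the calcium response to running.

Through cleared skull, GFP does brighten rapidly at running onset and then fade slowly. Changing absorption by blood is the likely explanation, but it is unsettled, and tissue movement could contribute. A GFP control exposes the artifact whatever its source.

I will request glass windows, which remove most of the brightening but leave the fade. I will also image two or three GFP-only mice matched for preparation, expression, optics and running, and process them identically. Both early and late, I will credit calcium only where the GCaMP response clearly exceeds theirs.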